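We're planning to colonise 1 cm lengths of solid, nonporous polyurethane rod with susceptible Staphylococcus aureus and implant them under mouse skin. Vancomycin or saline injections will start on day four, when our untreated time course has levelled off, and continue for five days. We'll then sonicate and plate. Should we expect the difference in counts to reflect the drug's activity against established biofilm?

Treating too early would be the common objection, but you are starting at the plateau. Your design does resemble those in which an agent looks weak because its target is tucked out of reach. With subcutaneous catheter tubing, the unperfused lumen plugs with tissue and immune cells, probably protecting bacteria from systemic treatment. Such pieces should be split lengthwise and implanted with the lumen against the tissue below.

For that to happen, there must be an interior for bacteria to inhabit. Your rods are solid, so all the biofilm grows on the outside, already facing tissue.

So yes, expect a fair measure of activity against that biofilm, although the reduction could still be modest. Implant the rods as they are, average log counts within each mouse, and subtract the treated mean from the saline mean.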